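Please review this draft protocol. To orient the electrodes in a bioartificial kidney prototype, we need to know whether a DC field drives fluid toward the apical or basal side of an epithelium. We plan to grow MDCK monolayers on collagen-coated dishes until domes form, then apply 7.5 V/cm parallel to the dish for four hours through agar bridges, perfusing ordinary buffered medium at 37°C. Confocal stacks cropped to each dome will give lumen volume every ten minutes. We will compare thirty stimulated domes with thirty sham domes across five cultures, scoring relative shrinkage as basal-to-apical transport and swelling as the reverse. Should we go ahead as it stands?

Let's draw a dome. The apical surface faces the medium and the trapped fluid lies between the basal surface and the dish, so apical-to-basal pumping inflates it and our sign convention is right. Agar bridges keep electrode products away, and perfusion should handle the heating in a shallow chamber.

What we measure, though, is the volume of a pressurized blister, which depends on leakage, tension and adhesion as well as pumping. If the field loosens tight junctions or makes the cells contract, the dome shrinks under its own pressure. If the rim detaches, fluid can spread beneath the neighboring cells and leave our crop without crossing the epithelium at all. These are live possibilities, because MDCK sheets migrate collectively in fields of a few volts per centimeter, and four hours is ample time to remodel a dome's footprint. We would score all of this as basal-to-apical transport. Shams lack these field effects, and five cultures would simply reproduce them.

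Wider images could catch the migration and some of the spreading, so would that rescue us? Let's add the field lines. They run parallel to the dish, so current crossing a dome enters apical-to-basal on the anodal flank and leaves basal-to-apical on the cathodal flank. Flow proportional to that current largely cancels, leaving rectification or a cellular response to stimulation. Swapping the electrodes just mirrors the picture and predicts the same volume change. Even real transport in this geometry therefore cannot tell us which electrode belongs on the apical side.

As it stands, we risk orienting the prototype from a reproducible result that carries no information about polarity. We should instead grow the monolayers on permeable supports, pass current across them in an Ussing-type chamber at equal hydrostatic pressure, and measure volume flow at zero current and both polarities. We should track resistance to catch barrier damage and run cell-free coated supports to check for their own electro-osmosis.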